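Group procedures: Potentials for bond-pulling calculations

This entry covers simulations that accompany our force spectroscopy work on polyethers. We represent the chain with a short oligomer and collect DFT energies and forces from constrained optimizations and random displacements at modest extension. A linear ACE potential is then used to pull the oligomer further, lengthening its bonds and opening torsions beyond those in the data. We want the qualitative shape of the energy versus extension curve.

A molecule's total energy lies several eV per atom below that of its separated atoms, although geometries near equilibrium reveal little of that depth. In ACE, separated atoms retain only their one-body energies. Setting these from the training mean erases the binding energy, and the curve may then fall unphysically, even during a rotation that breaks no bonds.

1. Obtain E0(Z), the energy of each free element in its ground spin state. Match the oligomer's electronic structure settings so that the differences are meaningful.
2. Calculate E_bind = E_total − Σ N_Z E0(Z), with N_Z the count of each element. Keep the large negative values, because centering or a free intercept would undo the reference.
3. Lock the one-body terms at E0(Z) and train on both energies and forces. This essential step forces a deep well, which probably explains the better behavior outside the data. If the program subtracts E0 itself, pass raw totals to avoid subtracting twice.
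4. Set an inner cutoff on the many-body basis and add low-degree pair functions. These limit oscillations and supply repulsion at unsampled short distances.
5. Minimize ‖Ψc − t‖² + λ‖Γc‖² for weighted design matrix Ψ, coefficients c and weighted targets t. Give the diagonal Γ entries Σ(n^p + l^p), summed over radial and angular indices, so that rapidly varying functions cost more.
6. Judge λ and p on long DFT stretches and twists as well as validation data. Validation alone rewards fits that extrapolate poorly, so give up some force accuracy to remove false wells.
7. Examine unused scans, then run dynamics at the working temperature and recalculate snapshots by DFT. The direct evidence covers only a little small-molecule scanning, so each oligomer needs its own check.

Do not report dissociation energies as quantitative unless the fragments were included in training.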